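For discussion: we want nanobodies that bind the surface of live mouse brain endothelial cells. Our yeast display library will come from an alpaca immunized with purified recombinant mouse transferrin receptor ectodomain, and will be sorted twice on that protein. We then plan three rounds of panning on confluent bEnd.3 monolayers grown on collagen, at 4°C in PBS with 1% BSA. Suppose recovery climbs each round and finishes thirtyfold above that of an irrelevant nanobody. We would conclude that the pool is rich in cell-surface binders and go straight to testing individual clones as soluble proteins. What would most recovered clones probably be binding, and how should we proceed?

What would make yeast stay on these monolayers? Binding to transferrin receptor is the obvious route. The library is immune and sorted twice on that protein, and bEnd.3 cells express it. Could collagen or BSA binders take over? I doubt it. Neither was the immunogen, and the sorts should have removed most of them. Soluble BSA also competes.

Could real receptor binders be missed? Much of the receptor is inside the cell, and some ectodomain epitopes face the membrane. But yeast display is highly multivalent, so modest surface levels can suffice. The cold prevents uptake. I expect some epitopes to drop out, which is partly the purpose of panning.

What else could give rising recovery? Yeast can become adhesive or flocculent independently of the nanobody, and a separate irrelevant clone wouldn't control for that. Sticky nanobodies could also enrich. Yet both would have to overtake a pool already full of target binders within three rounds. That seems less likely than in a naive library.

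Could the antigen have carried a passenger? Transferrin receptor can bind transferrin from culture medium, and serum-grown cells carry bovine transferrin too. That would link immunisation, sorting and panning. But bovine transferrin binds relatively weakly, recombinant ectodomains are commonly made without serum, and nothing here suggests contamination. Tag binders would find no tag on the cells.

Will the clones work once soluble? Some weak ones will lose binding without avidity. Immune nanobodies are often tight enough as monomers, though, and the planned test answers this directly.

I expect, with fairly good confidence, that most recovered clones bind accessible epitopes on native mouse transferrin receptor. I would go straight to individual soluble clones as proposed. When staining live cells, I would include receptor knockdown cells, because recovery alone doesn't identify any clone's target.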